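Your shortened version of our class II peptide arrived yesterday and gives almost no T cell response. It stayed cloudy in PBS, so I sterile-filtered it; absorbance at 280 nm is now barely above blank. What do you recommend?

The peptide most likely never dissolved and the filter removed it, so your cells received very little. Shortening can remove the charged flanking residues that keep a hydrophobic core soluble, and I'm sorry if my design did that. Discard the filtrate, but don't write off the epitope yet.

Dissolve some remaining powder in neat DMSO at 5 to 10 mM, with brief sonication if needed, until completely clear. Dilute it straight into warm complete medium with rapid mixing, keeping final DMSO at or below 0.2% or so. Skip PBS intermediates and filtration, since an aseptically prepared DMSO stock is normally fine for culture. If it contains cysteine, use DMF to limit oxidation. If all your powder went into PBS, spin down any unfiltered suspension and dissolve the pellet in DMSO. Otherwise, ask whether the supplier retained some.

Absorbance at 280 nm is only informative if the shortened peptide still contains tryptophan or tyrosine. If it does, dilute the stock into 6 M guanidine and read against a matched blank, using about 5,500 per molar per centimetre for each tryptophan and 1,490 for each tyrosine. If it doesn't, the low reading is expected, and HPLC can confirm what's in solution. Check the supplier's mass spectrum too.

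Then titrate the short and original peptides side by side from 0.01 to 10 micromolar, with a solvent control and the same cells. Look at the top-dose wells under the microscope for precipitate. Similar curves mean that solubility was the whole problem. If the short version is demonstrably dissolved but still weak, the truncation probably removed an anchor or a flanking residue that the T cells need.

In that case, or if it keeps precipitating, reorder with native residues restored at each end, extending to nearby charged ones where possible. Keep two or three after the nine-residue core and at least four before it, since the third and fourth can add potency for some epitopes. Request a solubility test and 1 mg aliquots. The original peptide will keep your experiments going in the meantime.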